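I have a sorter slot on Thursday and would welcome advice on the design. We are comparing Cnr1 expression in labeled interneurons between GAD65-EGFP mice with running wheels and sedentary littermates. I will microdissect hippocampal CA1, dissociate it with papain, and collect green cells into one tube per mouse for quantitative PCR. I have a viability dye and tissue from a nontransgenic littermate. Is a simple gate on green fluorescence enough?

Yes, that gate suits your experiment. Fluorescence becomes misleading when this line is used in the basolateral amygdala, where something like a third of labeled cells seem to be principal neurons and each cell needs independent identification. You are dissecting CA1, where the line labels mainly interneurons derived from the caudal ganglionic eminence. Set the threshold with your nontransgenic tissue, exclude dead cells and doublets, and collect the green population as planned. Normalize Cnr1 to stable reference genes and compare the groups with each mouse as one replicate.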